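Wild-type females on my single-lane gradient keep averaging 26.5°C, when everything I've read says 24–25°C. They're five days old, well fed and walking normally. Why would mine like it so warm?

My first bet is that the flies are sitting somewhere cooler than your calibration says. Sensors in the block, or a straight line drawn between the two ends, can easily misstate the temperature at fly level by a degree or two. Tape a fine thermocouple to the floor where they settle, close the lid and let it equilibrate. If it reads 24 to 25°C, map the lane every centimeter or two and reconvert your existing tracks. Avoid infrared thermometers on bare metal.

If it really is 26.5°C there, I'd check these in order:

- Time of day could explain much of it. Preference climbs about 1 to 1.5°C from morning to evening, so compare flies tested shortly after lights-on with your usual slot.
- Something else may attract them to that side, such as light, tilt, odor or moisture. Run about ten flies with the gradient off, when they should favor neither end overall. Then reverse the gradient if you can, and see whether they follow the temperature. Level the lane, clean it between flies and test in darkness or even light, keeping to one since darkness lowers preference.
- The average may reflect wandering. If your range is centered above 25°C, exploration pulls the mean upward. Look for a clear peak in the occupancy histogram, use about 18 to 32°C and take each fly's median after it settles. A lone fly usually needs only about three minutes. If your readings at 3, 10 and 20 minutes agree, switch to one reading at three, so testing doesn't stretch late into the day.
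- Your stock or its rearing may differ. Strain, diet, humidity and rearing temperature all affect preference. Check the incubator with a logger, and test another lab's Canton-S raised alongside yours at 25°C, about 20 flies each.

If the calibration holds and they follow the reversed gradient, nothing is wrong. Published values vary between strains and rigs, and 26.5°C is believable for healthy flies. Take it as your baseline, report the conditions, and compare experimental flies with controls of the same background tested in the same sessions.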